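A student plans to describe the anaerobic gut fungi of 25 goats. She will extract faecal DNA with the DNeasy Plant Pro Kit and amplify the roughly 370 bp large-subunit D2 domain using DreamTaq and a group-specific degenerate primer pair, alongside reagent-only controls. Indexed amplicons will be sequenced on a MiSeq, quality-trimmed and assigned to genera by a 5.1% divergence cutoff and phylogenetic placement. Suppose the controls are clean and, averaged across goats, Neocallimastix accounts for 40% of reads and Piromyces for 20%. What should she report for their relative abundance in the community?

Read shares reflect a community to the extent that its members amplify and sequence with similar efficiency, which clean reagent controls do not test. For method bias to turn equal template amounts into 40% and 20%, it would have to favour Neocallimastix twofold. A primer mismatch could do that, but these are two long-known genera that a degenerate, group-specific pair is designed to cover, so mismatches are more of a concern for rare, divergent lineages. The D2 region also varies little in length across these fungi, unlike ITS1, and 370 bp is fully covered by paired 250 or 300 base reads. Neither amplification nor the platform is likely to create so large a gap.

A separate consideration is that ribosomal copy number and DNA per thallus can vary among fungi. This would matter if the figures were converted into cell numbers or biomass, but it does not undermine relative abundance in the usual marker-gene sense. Both genera are also typically monocentric, so the large contrast in nuclear content between monocentric and polycentric forms does not arise between them.

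She should report Neocallimastix at a mean relative abundance of 40% and Piromyces at 20% of anaerobic gut fungal LSU D2 sequences in the faeces of these 25 goats, together with the spread among animals. On that measure, Neocallimastix is about twice as abundant as Piromyces, and no correction is needed.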